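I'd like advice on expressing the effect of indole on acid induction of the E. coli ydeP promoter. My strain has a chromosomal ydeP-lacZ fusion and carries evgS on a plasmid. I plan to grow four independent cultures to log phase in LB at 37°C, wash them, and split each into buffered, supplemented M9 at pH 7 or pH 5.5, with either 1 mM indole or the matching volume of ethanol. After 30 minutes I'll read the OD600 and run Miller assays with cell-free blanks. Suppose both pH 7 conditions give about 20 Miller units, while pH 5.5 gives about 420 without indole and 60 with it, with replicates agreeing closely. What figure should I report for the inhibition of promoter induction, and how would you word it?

Report about 90% inhibition. I would write: "Indole (1 mM) inhibited acid induction of the ydeP-lacZ fusion by approximately 90%, reducing induction after 30 minutes at pH 5.5 from 21-fold to 3-fold relative to pH 7 (four independent cultures, evgS supplied on a plasmid)."

Induction is the increase above baseline, so subtract the matching pH 7 value first. Acid adds 400 Miller units without indole and 40 with it, giving 1 − 40/400 = 0.90. Comparing 60 directly with 420 gives 86%, but that describes total activity, including the basal portion. Calculate the percentage separately for each culture, since your treatments are paired, and give the mean with its standard deviation or confidence interval.

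Could indole be suppressing β-galactosidase itself at low pH? The enzyme is assayed in permeabilized cells in neutral buffer, so the culture pH no longer applies, and the matching pH 7 readings argue against interference from carried-over indole. To act through enzyme production instead, indole would have to block roughly nine-tenths of protein synthesis. However, 1 mM is around what E. coli accumulates in its own stationary LB cultures, and strong membrane uncoupling takes several millimolar. Indole is also uncharged at both pH values, so mild acid does not drive it into cells as it would a weak acid. A shutdown of that size is unlikely, and you can reasonably describe the result as inhibition of promoter induction.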